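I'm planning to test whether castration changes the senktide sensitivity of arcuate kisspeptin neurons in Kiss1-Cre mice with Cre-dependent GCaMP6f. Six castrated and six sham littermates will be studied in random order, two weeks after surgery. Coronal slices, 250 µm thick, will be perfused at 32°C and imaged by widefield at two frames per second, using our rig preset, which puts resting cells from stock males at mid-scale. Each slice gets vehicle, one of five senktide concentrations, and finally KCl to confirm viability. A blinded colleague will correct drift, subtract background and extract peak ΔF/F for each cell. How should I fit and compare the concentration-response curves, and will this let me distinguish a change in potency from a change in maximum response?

The design can separate potency from maximum response, provided the concentrations reach a plateau that belongs to the cells. Your rig preset puts that at risk. Resting cells at mid-scale leave room for only a doubling of raw intensity, and GCaMP6f can brighten severalfold. Widefield background dilutes that rise, so clipping is not certain, but it would flatten the curve and lower the apparent EC50. KCl would still appear to confirm viability while hitting the same ceiling.

Castration could make the distortion unequal. Increased Kiss1 transcription should not itself raise GCaMP expression, assuming the usual constitutive promoter takes over after recombination. However, losing steroid feedback can make these neurons more active and brighter at baseline. That would reduce headroom and enlarge the denominator of ΔF/F, mimicking a lower maximum. Cumulative desensitisation is no concern with one concentration per slice, and randomisation and blinding cover order and analyst effects.

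Precision will be modest, because your replication comes from six mice per group, however many cells you record. A large potency shift should be detectable, but if responses are still rising at the highest concentration, EC50 and maximum will trade off in the fit.

Before starting, use a slice from an extra castrated male to lower the exposure until the brightest senktide and KCl peaks stay below about 70% of full scale, then fix that setting for both groups. Average vehicle-corrected responses across viable cells within each slice and fit a mixed-effects Hill curve, with a shared slope, a random mouse effect on the maximum, and castration terms for log EC50 and maximum. Report the EC50 ratio and difference in maxima with confidence intervals. Repeat the fit on unnormalised ΔF, and treat a reduced maximum as unresolved if it appears only in ΔF/F alongside brighter baselines.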